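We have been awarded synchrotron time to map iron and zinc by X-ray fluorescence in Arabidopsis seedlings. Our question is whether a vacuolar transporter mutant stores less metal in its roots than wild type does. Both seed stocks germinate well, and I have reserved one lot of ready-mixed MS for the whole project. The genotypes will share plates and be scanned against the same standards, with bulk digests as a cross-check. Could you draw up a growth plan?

Make your baseline MS from individual salts, and treat citrate as a separate variable. Ready-mixed MS can contain this chelator although the standard formula has none. It can reduce seedling iron and change zinc unequally across genotypes, so neither shared plates nor one lot will cancel it. Your maps would record the effect without revealing its cause.

1. Use these macronutrients, in mg per litre: ammonium nitrate 1650, potassium nitrate 1900, calcium chloride dihydrate 440 (dissolved separately), magnesium sulfate heptahydrate 370 and monopotassium phosphate 170.

2. From 1000× stocks, supply these final amounts in mg per litre: boric acid 6.2, manganese sulfate monohydrate 16.9, zinc sulfate heptahydrate 8.6, potassium iodide 0.83, sodium molybdate dihydrate 0.25, copper sulfate pentahydrate 0.025 and cobalt chloride hexahydrate 0.025. From a 100× stock kept dark, supply ferrous sulfate heptahydrate 27.8 and disodium EDTA dihydrate 37.3.

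3. Check other additives for citrate. Split the batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.

4. Grow both genotypes on all three media and on your reserved lot. Request that product's full composition, including chelators and stabilisers.

5. Sample for imaging on day 10, and digest at least three pools of about 200 seedlings per genotype and medium. Add a later harvest if possible, since older seedlings may differ even without citrate.

6. Calculate mutant-to-wild-type ratios for each metal and test the genotype-by-citrate interaction. Steady ratios suggest citrate matters little. If the reserved lot disagrees with the baseline, see whether matching its citrate reproduces its result.

7. Label every map with medium source and citrate concentration, and call any citrate-dependent difference conditional.

The supporting evidence is limited, and whether citrate acts in the medium or the root is unknown. Run the digests before your beam time to learn how your mutant behaves.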